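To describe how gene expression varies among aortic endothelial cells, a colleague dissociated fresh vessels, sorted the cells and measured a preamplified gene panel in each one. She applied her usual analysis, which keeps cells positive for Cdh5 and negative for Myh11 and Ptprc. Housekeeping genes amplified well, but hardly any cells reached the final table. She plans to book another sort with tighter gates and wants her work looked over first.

She should reexamine the existing data, because the filter may have thrown away good endothelium. Preamplification makes trace Myh11 detectable, and such traces can occur across an entire aortic endothelial preparation. Tighter gates may therefore give the same empty table.

First, she should count the losses from each marker. If Myh11 dominates, she needs smooth muscle cells from the same tissue, assayed identically, for comparison. Candidates matching their Myh11 level should still go. If the rest form a distinctly weaker group, she can add the two median Ct values, halve the sum, and use that as a provisional limit if it lies in the gap. Cdh5-positive cells qualify when Myh11 appears after that cycle or never. Borderline cells remain unassigned, and Ptprc-positive cells stay excluded.

The recovered cells need independent support: Gpr116 and Eltd1 should generally be present, and the muscle genes Lgr6 and Mrgprf scarce. Her conclusions should also survive shifting the limit by one or two cycles. This background is not widely documented, so her own comparison must justify the change.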